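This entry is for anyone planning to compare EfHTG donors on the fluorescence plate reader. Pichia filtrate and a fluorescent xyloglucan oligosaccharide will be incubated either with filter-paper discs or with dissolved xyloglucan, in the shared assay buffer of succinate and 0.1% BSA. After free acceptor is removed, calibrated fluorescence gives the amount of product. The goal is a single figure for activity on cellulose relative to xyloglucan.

1. Prepare triplicate wells of each donor at both 0.1% and 3% BSA. The shared buffer gives much lower paper activity than percent-level BSA but changes xyloglucan activity little, which lowers the ratio whatever the detector.
2. Subtract heat-inactivated blanks for each condition, so that background fluorescence isn't counted as product.
3. If the disc signal increases, adopt the higher range for both donors, so that they share conditions. Otherwise, retain 0.1%.
4. Record the BSA percentage with each ratio, so that others can compare their plates with yours.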